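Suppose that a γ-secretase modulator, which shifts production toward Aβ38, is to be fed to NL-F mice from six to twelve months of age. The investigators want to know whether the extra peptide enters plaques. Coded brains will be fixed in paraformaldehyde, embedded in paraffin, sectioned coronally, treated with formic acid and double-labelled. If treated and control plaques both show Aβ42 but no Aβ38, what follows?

The proposed inference rests on two blank readings, each obtained after severe chemical treatment. Such treatment may extract whatever fixation has failed to hold. When it pushes both groups below detection, a real difference vanishes, and handling the groups alike offers no protection.

In this case the blank readings are for Aβ38, which can be undetectable in paraformaldehyde-fixed NL-F plaques even when it is present. These quickly assembled deposits may be fixed too weakly to endure formic acid, although that is probably not the whole explanation. Since Aβ42 staining is little affected, the slides would look technically sound. The investigators might announce that the drug's product stays out of plaques, when all that follows is that this preparation did not detect it.

The experiment needs a different fixative, chosen before any brains are collected. Bouin's fluid gives solid plaques and can show Aβ38 that paraformaldehyde leaves invisible. After saline perfusion, the brains should spend one day in saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, bearing in mind that picric acid is explosive when dry. A few animals in each group should contribute one hemisphere to paraformaldehyde as a paired control. All sections then receive 98% formic acid for four minutes and identical imaging, and the drug effect is judged in the Bouin's tissue.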